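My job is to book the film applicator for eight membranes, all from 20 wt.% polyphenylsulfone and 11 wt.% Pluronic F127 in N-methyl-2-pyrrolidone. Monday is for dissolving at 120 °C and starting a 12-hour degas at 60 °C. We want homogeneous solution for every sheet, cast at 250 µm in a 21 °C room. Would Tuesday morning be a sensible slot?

That timetable treats a blend as ready once its heated steps end. But if heat separates the components, those steps deliver two phases, and mixing needs its own place in the calendar.

That applies here: this composition is two-phase from 20 °C to roughly 200 °C. On Tuesday I'd have a cloudy flask, and another warm hold would just waste the booking.

I'll provisionally take Wednesday afternoon. On Tuesday I'll cool the flask, remix any layers and put it, sealed, at about −16 °C overnight. Wednesday morning allows a few hours for an unheated return to room temperature, which should leave it clear. Since the required chill isn't established, I'll reserve Thursday too. The clear state is temporary, although demixing is slow, so I'll cast all eight promptly in one session, watching a spare aliquot for haze.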